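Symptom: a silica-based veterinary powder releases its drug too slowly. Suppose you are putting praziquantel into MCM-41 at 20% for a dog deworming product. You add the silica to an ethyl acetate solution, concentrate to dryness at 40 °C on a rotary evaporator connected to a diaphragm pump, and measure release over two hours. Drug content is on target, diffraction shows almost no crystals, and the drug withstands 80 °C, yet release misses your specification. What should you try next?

Check the solvent removal step. Drug-loaded silica can release more slowly after cool vacuum evaporation than after boiling at ambient pressure. That has not been demonstrated for this drug and carrier, but your clean diffraction pattern does not exclude it, since powder with very few crystals can release poorly too.

Prepare a fresh suspension and share it between two flasks. Process one as before. Boil the other at about 77 °C, vented, until you see no liquid. Finish both with identical vacuum drying, then run three non-sink dissolution tests on each. Sample from five minutes through two hours, since concentration can peak and then drop.

Compare the average curves using f2 = 50 log10[100/√(1 + D)], with D the mean of the squared differences in percent released. A score under 50 indicates different curves.

When boiling is faster and the score is under 50, make it your process and recheck dissolution and crystallinity on stored powder. With any other outcome, remain at 40 °C and try another solvent or loading.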